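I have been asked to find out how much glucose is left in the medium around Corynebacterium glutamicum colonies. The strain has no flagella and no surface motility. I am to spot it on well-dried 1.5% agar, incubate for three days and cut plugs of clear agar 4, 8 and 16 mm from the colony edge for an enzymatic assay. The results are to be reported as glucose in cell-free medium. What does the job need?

These are firm, dry plates carrying a strain that cannot move over them. That settles whether I can regard the plugs as free of cells.

I would think differently about a swim plate. With four colonies of Bradyrhizobium diazoefficiens USDA 110 in 0.35% agar, there are around 10⁷ CFU/ml in clear agar 4 mm past the outer edge, and around 10⁸ in the enclosed centre. On a plate like that I would compare viable counts with an uninoculated blank before describing any sample as cell-free. My colonies, however, expand only by growing at their margins, and their cells have no way to travel millimetres ahead. I can leave out the dilution series and do the glucose assay in the usual way.

First, I will pour equal volumes on a level bench so that the plugs have the same depth. I will let each inoculum spot soak in before moving its plate, and incubate a few uninoculated plates alongside to give the glucose level without consumption.

Second, on day three, I will mark the three distances from the visible edge and cut the plugs with a clean, narrow borer, keeping it off the colony. I will process them promptly and weigh each one.

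Third, I will crush each plug in a measured volume of water, allow the glucose to equilibrate and spin down the agar. The reference plugs get the same handling.

Fourth, I will read the extracts against glucose standards, diluting any that fall above the linear range. Glucose in the plug equals the extract concentration multiplied by the combined volume of water and plug, divided by the plug volume, with any further dilution factored in. Weight gives me the plug volume at roughly 1 g per ml.

Finally, I will average replicate plates at each distance and report the values as glucose in cell-free medium, as requested.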